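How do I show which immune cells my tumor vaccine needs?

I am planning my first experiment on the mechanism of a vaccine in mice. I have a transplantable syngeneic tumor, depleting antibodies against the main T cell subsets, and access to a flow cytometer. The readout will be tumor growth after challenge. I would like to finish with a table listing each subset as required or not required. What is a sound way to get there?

Most people would vaccinate, give each depleting antibody or its isotype, confirm depletion, and write "not required" wherever tumors stay small. That last step is unsafe. An antibody aimed at host cells can also slow a transplanted tumor, and the slowing could cancel the extra growth from losing protective cells. The isotype cannot reproduce this because it does not bind the target, and cytometry tells you only that the host cells have gone.

For example, anti-CD4 appears to reduce growth of a bone marrow-homing MOPC315 myeloma line in vaccinated BALB/c mice. It might act on the tumor, which seems to express CD4 despite its plasma cell origin, or it might act by removing regulatory T cells. How widely this applies is unsettled, but your tumor's lineage is no reason to skip the check.

1. Set up your vaccinated groups with depleting antibodies and isotypes, and verify depletion as usual.

2. Set up unvaccinated groups with the same antibodies and isotypes. Challenge all the mice together, and keep doses and timing identical.

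3. Compare growth within each unvaccinated pair. If the depleting antibody slows it, you have an effect that could mask lost protection, whether it works through tumor or host. Equal growth does not cover effects confined to vaccinated animals, such as freeing vaccine-induced cells from suppression.

4. If you find slowing, first try a design that spares the tumor any antibody exposure. Isolate T cells from vaccinated donors, divide them, and sort the subset out of one portion. Transfer each portion into its own group of naive mice, then challenge and compare growth. Run a small pilot before committing, since transfer is not assured to work.

5. Fill in your table using three categories. Enter "required" where depletion clearly removes protection. Where protection holds or improves, enter "undetermined", and change that to "not required" only when you have excluded an offsetting effect of the antibody.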